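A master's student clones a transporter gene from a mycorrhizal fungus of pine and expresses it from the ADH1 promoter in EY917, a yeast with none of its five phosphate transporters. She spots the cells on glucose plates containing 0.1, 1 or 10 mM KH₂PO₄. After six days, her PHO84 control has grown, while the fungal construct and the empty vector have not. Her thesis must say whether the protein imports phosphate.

She should repeat the assay with and without 1 mM glycerol-3-phosphate (G3P) before judging the protein inactive.

Question 1. Why might that change the answer?

Her original plates made the protein responsible for the whole phosphorus supply. G3P is an organic source the mutant can use, so uptake too slight to sustain growth may still improve it.

Question 2. How should she set it up?

She should grow starter cultures with 1 mM G3P, wash them, and remove all phosphorus for four hours. Dilutions then go onto paired plates at 0, 0.1, 1 and 10 mM phosphate, each including empty-vector, PHO84 and wild-type controls. Supplemented plates need roughly three days at 28°C, and the others need up to six.

Question 3. What would support weak transport?

The construct must outgrow the empty vector on the same G3P plate, and that margin must depend on phosphate. An identical margin on G3P alone would not qualify. Evidence for this approach is sparse, so she should verify liquid growth and phosphorus content, then seek proof through radiolabeled phosphate uptake.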